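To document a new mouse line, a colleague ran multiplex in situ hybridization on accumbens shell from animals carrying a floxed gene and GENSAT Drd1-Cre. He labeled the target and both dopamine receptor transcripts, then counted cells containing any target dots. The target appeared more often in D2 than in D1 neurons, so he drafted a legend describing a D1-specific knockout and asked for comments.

Most people would start with the same comparison, since neighboring D2 cells seem an ideal internal control. However, this driver can eliminate the transcript from most shell D2 neurons while still leaving them more often positive than D1 neurons. Rare adult co-expression of the receptors is no safeguard, because recombination at any earlier age is permanent. The legend needs the following work behind it.

1. Above all, process Cre-negative tissue alongside the conditional tissue, with a germline null if one is available. Label Drd1 and Drd2 throughout. The Cre-negative animals define normal for each population, and the null defines complete loss.
2. Map the probe onto the allele. A probe sold for a short deletion may extend into retained exons and detect shortened transcripts. Look for these by RT-PCR across the deletion.
3. Select intensity and dot-count thresholds from the control and null sections. Accepting any dot can leave roughly a fifth of null cells positive. Then count with genotypes concealed.
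4. Use the positive fractions to calculate retention separately for each population, as (conditional − null) / (control − null). Selective deletion gives nearly zero in D1 cells and nearly one in D2 cells. Without a null, still compare against Cre-negative animals, but state that the background is unknown.
5. If both populations are depleted, change the legend and avoid crediting any phenotype to D1 cells alone. A normal phenotype in a validated D2 knockout would argue that D2 loss is insufficient, while leaving open a requirement for combined loss. Deletion confined to adult D1 cells, checked in the same way, can test that.

His line may yet prove selective. The warning rests on mRNA from one gene in one region, and either developmental recombination or indirect downregulation could explain it. Each pairing of allele and driver needs its own measurement.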